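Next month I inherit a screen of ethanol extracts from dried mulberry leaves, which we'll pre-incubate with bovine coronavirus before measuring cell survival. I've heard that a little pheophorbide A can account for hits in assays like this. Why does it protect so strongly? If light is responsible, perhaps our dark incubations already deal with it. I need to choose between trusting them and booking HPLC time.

The pigment is a known photosensitizer. Light during handling might provide much of its potency despite dark incubations, but that hasn't been demonstrated, so I can't count on darkness. Its effect on SARS-CoV-2 also differs from lab to lab, and our virus needs its own test.

I'm booking the HPLC. I'll assay pure pigment at our extracts' levels, both handled identically and strictly shielded, and control lighting if shielding cuts protection. If it's inactive under routine handling, I'll rank by protection. Otherwise I'll first pursue strong hits that repeatedly exceed its curve at dose times pigment mass fraction.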